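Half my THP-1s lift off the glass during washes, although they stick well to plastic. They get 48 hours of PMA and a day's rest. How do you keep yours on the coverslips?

Coat the coverslips, starting with poly-D-lysine. THP-1s grip bare glass less well than tissue culture plastic, and since yours stick to plastic, the PMA schedule is probably fine. Cover the glass with 0.1 mg/mL for an hour at room temperature, rinse three times with sterile water and let it dry. Seed directly onto it in PMA, at about 100,000 to 200,000 cells per well of a 24-well plate, pressing each coverslip down so it doesn't float.

If attachment is still patchy, the glass may carry a manufacturing residue. Soak it in 1 M HCl for a few hours or overnight, rinse thoroughly with water and sterilise in 70% ethanol before coating. If the cells attach but stay round, try fibronectin at 10 µg/mL for an hour at 37°C, which gives their integrins something to bind. Coatings can affect macrophage activation, so keep the same one across experiments.

The washes themselves are the other likely cause. Use warm PBS with calcium and magnesium, because cold PBS without them encourages macrophages to detach. Pipette slowly against the wall, remove liquid by hand instead of by vacuum, and leave a little behind so the cells never dry. For fixed staining, you can skip the first wash altogether by adding an equal volume of warm 8% paraformaldehyde straight to the medium for 15 minutes.

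To find what matters in one run, compare bare, poly-D-lysine and fibronectin coverslips, each with your usual washes and the gentler handling. Look at them before washing, after fixation and after staining. Cells that are round and loose beforehand point to the surface, while well spread cells that vanish point to the handling.

If you still lose too many, switch to tissue culture treated polymer coverslip chambers, such as ibidi's ibiTreat slides. They give the cells a surface like the plastic they already stick to and work at high magnification with a compatible immersion oil.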